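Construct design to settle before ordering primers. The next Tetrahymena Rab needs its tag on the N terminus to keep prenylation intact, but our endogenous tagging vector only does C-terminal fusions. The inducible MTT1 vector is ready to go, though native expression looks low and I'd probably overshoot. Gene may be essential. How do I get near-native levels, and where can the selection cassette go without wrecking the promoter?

I'd build a knock-in by Gibson assembly, with GFP and a linker at the native start codon and neo4 beyond the 3' UTR, roughly 500 bp past the stop (check transcript coverage and neighboring genes). Use homology arms of about 1 kb.

- Screen for GFP by PCR, since recombination can separate tag from cassette.
- Assort in increasing paromomycin. Partial replacement is enough for imaging, while complete replacement of an essential gene shows the fusion works.
- If the tag keeps separating, put a loxP-flanked cassette just before GFP, then excise it with Cre before full assortment, since it interrupts expression.

For quick localization, use MTT1 with 0 to 0.1 µg/ml CdCl2, as leakiness alone may suffice. Either way, keep the C-terminal cysteines and stop codon.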